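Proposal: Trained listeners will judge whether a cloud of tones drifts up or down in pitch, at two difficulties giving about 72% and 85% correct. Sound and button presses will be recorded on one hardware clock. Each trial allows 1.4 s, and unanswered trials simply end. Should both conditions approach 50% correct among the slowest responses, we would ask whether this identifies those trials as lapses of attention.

Review: Audio timing error is the obvious concern, but your shared clock deals with that. I am more interested in the constant time allowance, which trained listeners will know well. People who can tell that their opportunity is ending may settle for less and less evidence, even when letting it pass costs nothing.

An attentive listener who is still undecided at 1.3 s might therefore press on the faintest impression. You would label that trial a lapse, overestimate inattention, and perhaps discard the responses that best reveal the listener's strategy.

So the conclusion wouldn't follow. With visual motion, an unpenalized window can leave very few omissions while easy and hard conditions both sink gradually to about chance, probably through this relaxing of standards. Findings vary between laboratories, and the extension to hearing needs testing.

Please add omission counts for every listener and difficulty. Fit a piecewise logistic curve to single-trial accuracy against response time, and report its value at 1.4 s with a group confidence interval. Decline alone won't show urgency, because fluctuating evidence quality also causes it, but fluctuations large enough to approach chance should leave many trials unanswered. Fit models with and without rising urgency, allowing drift variability in each, and judge them on predicted omissions and late accuracy as well as BIC.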